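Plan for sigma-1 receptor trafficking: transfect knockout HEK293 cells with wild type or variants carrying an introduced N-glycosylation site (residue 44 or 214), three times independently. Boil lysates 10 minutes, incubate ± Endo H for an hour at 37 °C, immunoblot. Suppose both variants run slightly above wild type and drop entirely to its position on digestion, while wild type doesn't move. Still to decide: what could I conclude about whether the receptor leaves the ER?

Let's start with what the bands tell us. Wild type doesn't move, while both variants run higher and collapse onto it with Endo H, so the extra mass is an N-glycan at the introduced site. Both positions have therefore faced the ER lumen. Glycans normally become Endo H resistant after processing in the medial Golgi, and we see no resistant population.

Could the receptor travel through the Golgi with a glycan that the enzymes can't reach? Some exported proteins do keep high-mannose glycans at sheltered sites. To mislead us here, though, that protection would have to be nearly complete at two positions far apart in the sequence. Digestion after boiling says nothing about accessibility in the folded protein, but most exposed glycans are processed, and HEK293 cells do this well. With both sites agreeing, and sigma-1 already known as a mainly ER protein, shielding is an unlikely explanation.

We might also wonder whether the mutations cause misfolding and retention. Again, two separate changes would each have to trap a protein that otherwise leaves efficiently, and nothing here suggests that. The remaining limit is what the assay can see. A minor exported pool, roughly a few percent to a tenth depending on the blot, could go unnoticed, and cycling through the intermediate compartment or cis-Golgi would leave the glycan sensitive. That limits our wording without changing the answer for the bulk of the protein.

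So we can conclude that, in these cells and conditions, the detectable receptor has not undergone medial Golgi processing, which supports its residing predominantly in the ER, with little or no onward traffic to the plasma membrane by the conventional route. We shouldn't say that no molecule ever leaves, but ER residence is the right reading.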